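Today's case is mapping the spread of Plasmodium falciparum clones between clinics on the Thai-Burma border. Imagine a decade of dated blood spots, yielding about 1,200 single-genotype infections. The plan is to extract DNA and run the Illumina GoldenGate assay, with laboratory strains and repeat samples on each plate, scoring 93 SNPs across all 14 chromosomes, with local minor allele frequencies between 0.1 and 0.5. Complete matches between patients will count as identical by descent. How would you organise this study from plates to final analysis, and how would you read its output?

We would group identical genotypes into clones, map each by clinic and date, and read complete matches as shared descent. First we randomise years and clinics across plates, confirm that laboratory strains and repeats agree, and remove poorly called samples and SNPs. We then tabulate each clone's size, duration and locations, and compare sharing within and between clinics against distance and time.

Are 93 SNPs enough to prevent chance matches? Even at a minor allele frequency of 0.1, two unrelated parasites agree at a site with probability 0.82. Across 93 roughly independent sites, that is about one in a hundred million. Our 720,000 or so pairs would therefore yield fewer than 0.01 chance matches, and the actual frequencies make them rarer still. Even full siblings should seldom match across all 14 chromosomes, so the panel is ample.

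A clone confined to one clinic suggests local transmission, one recurring over years shows persistence without outcrossing, and one found at several clinics indicates parasite movement between their catchments.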